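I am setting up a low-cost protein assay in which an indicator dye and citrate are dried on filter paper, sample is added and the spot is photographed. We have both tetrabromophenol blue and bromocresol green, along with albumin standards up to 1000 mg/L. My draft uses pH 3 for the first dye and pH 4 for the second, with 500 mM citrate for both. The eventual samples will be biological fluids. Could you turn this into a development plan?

The most valuable change is to start each dye one pH unit higher. Your values follow the solution argument that staying on the acid side of the dye's transition keeps the blank yellow. On paper they can leave the calibration two- to threefold shallower. The mechanism is uncertain, but the rewetted spot does not necessarily have the pH you prepared.

1. For tetrabromophenol blue, use 5–10 mM dye and 100–250 mM citrate at pH 4. Dry them separately, as premixing lowers sensitivity. For bromocresol green, use 2.5 mM dye in 10 mM citrate at pH 5.

2. Bracket each starting pH by one unit on either side. Calibrate all conditions in triplicate in the same session, since slopes can drift as much as twofold between runs. Measure the red channel 15 minutes after adding sample.

3. Tabulate slope, linear range and detection limit, using LOD = 3.3 × SD(intercept) / |slope|. Blank colour alone should not eliminate a condition. Nor should steepness alone select one, because bromocresol green at pH 6 can be steep over only a narrow range.

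4. Optimise buffer strength for each dye. Your 500 mM is far too much for bromocresol green, whose response can curve by 100 mM. Tetrabromophenol blue tolerates more, and weakening its buffer trades some range for sensitivity. Revisit pH after a large change.

5. Prepare standards in both saline and the intended fluid. A buffered sample can take control of the spot's pH and inflate the result. With tetrabromophenol blue in urine-like samples, try either 500 mM citrate at pH 4 or a drop to pH 3.

6. Establish accuracy by spiking real samples with known amounts of albumin.

Treat the ratios as rough, since they derive from one laboratory's work with bovine albumin on backlit cellulose. Other supports and chemistries, such as pyrogallol red–molybdate, need their own optimisation.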